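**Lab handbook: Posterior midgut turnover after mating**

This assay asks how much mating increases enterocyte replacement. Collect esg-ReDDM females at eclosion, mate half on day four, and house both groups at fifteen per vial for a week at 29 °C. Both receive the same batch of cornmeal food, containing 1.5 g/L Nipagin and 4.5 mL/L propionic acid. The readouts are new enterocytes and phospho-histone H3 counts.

1. **Pilot virgins under these conditions, checking daily for a shiny or sticky film.** Sharing a batch does not keep food equivalent. Virgin vials can grow microbial slime, probably because they lack burrowing larvae. Microbial stress can raise mitoses severalfold and erase the apparent mating effect.
2. **If film forms, double Nipagin to 3 g/L for both groups, matching solvent.** Nipagin alters the microbiota, so treating only virgins adds another difference. The dose comes from bench experience, so confirm clean surfaces and normal survival and egg laying.
3. **Transfer all flies every one or two days.** This limits growth. Transfer sooner if film persists.
4. **Log every surface, exclude slimy vials by a rule set beforehand, and report exclusions by group.** This keeps results from steering exclusions.
5. **Examine virgin values before calculating the mated/virgin ratio across vials.** Full renewal takes roughly four weeks, so extensive replacement in one suggests stress.
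6. **If both groups are high, repeat under original and slime-suppressing conditions.** A falling virgin baseline that reveals a difference points to husbandry as the cause of the null.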